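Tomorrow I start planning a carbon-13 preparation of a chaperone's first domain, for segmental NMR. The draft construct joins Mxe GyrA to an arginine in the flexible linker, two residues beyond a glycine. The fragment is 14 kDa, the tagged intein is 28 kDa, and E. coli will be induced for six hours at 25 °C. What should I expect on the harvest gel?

Predicting one band at 42 kDa assumes that self-cleaving machinery waits for my signal. It is working from the moment it forms, and an easily cut substrate gives it opportunities throughout production.

So I may also see 28 and 14 kDa bands. Arg, Lys and Gln junctions can be 40–50% hydrolyzed by harvest, and that free fragment would be expensive carbon I could never ligate.

I'll move the junction back to the native glycine and hold arginine in reserve. Glycine is supposed to thiolyze poorly, yet it can give good yields after 12 hours or more in 200 mM MESNA at pH 7.4 and room temperature, with under about 10% lost in the cell. Since others report mixed outcomes, I'll check an unlabeled culture on a thiol-free gel, dividing the intein signal by 28 and the fusion signal by 42 before comparing them, and then test its release.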